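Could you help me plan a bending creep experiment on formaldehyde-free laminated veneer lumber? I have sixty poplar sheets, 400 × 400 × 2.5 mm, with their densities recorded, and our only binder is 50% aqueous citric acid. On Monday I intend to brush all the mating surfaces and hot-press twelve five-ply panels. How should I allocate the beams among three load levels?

Change Monday's coating plan first, or you may have no sound beams to load. With citric acid alone, two equally coated faces can delaminate severely. Each joint should pair one coated face with bare wood, because the acid esterifies the wood's own polymers and needs close contact between sheets.

Spray 134 g/m² of solution, or 21.4 g for your size, on the tops of the lower four plies. Leave all undersides and the fifth ply bare. Mark the sprayed sides, dry for six hours at 60 °C, and stack with marks up and grain parallel. Press at 180 °C using 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5.

These settings are not optimised, and the evidence against double coating is qualitative, so make a pilot panel. Continue once its cut edges are closed and its dry shear exceeds 1 N/mm². Then randomly assign beams from every panel to all three loads, treating panel as a block, so that bonding differences cannot masquerade as load effects.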